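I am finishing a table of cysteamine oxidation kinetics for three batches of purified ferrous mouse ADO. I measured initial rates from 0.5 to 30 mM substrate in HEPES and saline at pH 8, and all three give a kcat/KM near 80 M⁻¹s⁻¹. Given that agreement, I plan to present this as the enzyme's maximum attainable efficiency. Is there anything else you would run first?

Calling that the maximum would probably put you about sevenfold too low. Mouse ADO becomes that much more efficient in 55% glycerol, which seems to favor productive chelation of its ferrous iron by cysteamine. Repeat your curves at 0, 40 and 55%, including whatever the stocks contribute, with gentle aeration and enzyme-free controls. A dash of glycerol will not suffice, and swapping in sucrose, PEG-200 or BSA causes inhibition. Support for the effect is still sparse, so check hypotaurine formation with solvent-matched standards. State the glycerol percentage beside every constant.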